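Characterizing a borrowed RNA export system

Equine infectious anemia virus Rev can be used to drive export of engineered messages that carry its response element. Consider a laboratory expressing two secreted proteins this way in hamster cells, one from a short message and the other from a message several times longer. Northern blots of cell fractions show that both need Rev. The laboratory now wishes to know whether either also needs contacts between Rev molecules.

The customary test substitutes a self-association mutant such as L95D, but this mutant has a second defect: it loses nuclear localization. Both messages would probably fail, concealing any real difference between them.

Two substitutes avoid much of this confusion. Full-length L95D with a C-terminal SV40 nuclear localization signal remains severely defective in multimerization and best tests whether it is dispensable. Its localization is incompletely restored, so some activity is lost on any message. E109K localizes normally and makes defects easier to attribute, although its remaining self-association can hide dependence.

First verify the chosen protein's location by immunofluorescence and its association by co-immunoprecipitation, since the evidence for these mutants comes mostly from overexpression in cultured cells. Next, blot total, nuclear and cytoplasmic RNA over a Rev dose series, with wild-type and no-Rev samples and short and long control transcripts. Dependence is supported when a message suffers clearly more than the short control.

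Each message needs its own verdict. Longer RNAs, counting retained introns, tend to be more dependent, but no universal length threshold exists.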